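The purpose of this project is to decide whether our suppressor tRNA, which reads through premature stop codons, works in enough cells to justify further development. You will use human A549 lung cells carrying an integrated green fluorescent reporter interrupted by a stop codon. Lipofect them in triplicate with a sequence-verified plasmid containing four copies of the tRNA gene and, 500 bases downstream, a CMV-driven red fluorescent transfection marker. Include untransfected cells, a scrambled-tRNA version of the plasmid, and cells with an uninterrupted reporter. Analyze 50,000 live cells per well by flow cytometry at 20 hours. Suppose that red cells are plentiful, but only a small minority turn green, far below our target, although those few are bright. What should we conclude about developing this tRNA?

The few bright cells suggest that this tRNA can be processed, charged and used, provided they are absent from the scrambled control. So why would most red cells stay dark?

Could lipofection be responsible? It can stress cells and dampen translation, but plentiful red cells show that DNA reached many nuclei and protein is being made. Could the integration site be silencing the reporter? The uninterrupted reporter gives a reasonable check on that. Neither looks like the main explanation.

Does red actually mean that a cell makes the tRNA? The marker is transcribed by polymerase II and the tRNA genes by polymerase III, so one does not guarantee the other. The marker also places a very strong enhancer and promoter just 500 bases away, about three nucleosomes' distance. Heavy transcription changes local supercoiling and protein occupancy, and on a circular plasmid, polymerases that escape termination can continue around into the tRNA genes. Those genes need their own transcription factors to stay bound, and all four copies share the same exposure. The marker could therefore suppress the very expression it is taken to report. Most cells would turn red, while only those with unusually many active tRNA copies would turn green. That fits the result, and the scrambled plasmid cannot reveal it because it gives no readthrough either way.

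Is 20 hours simply early? Green requires tRNA accumulation followed by translation and fluorophore maturation, so it should lag behind red. The bright cells show that there was time in some cells, although slower ones could be undercounted.

I would not abandon the tRNA on this result. There is a substantial risk that the construct understates how many cells can respond, though I cannot be sure interference is the cause. I would repeat with the CMV marker moved to a separate, cotransfected plasmid, add a 48-hour reading, and base the development decision on that responding fraction.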